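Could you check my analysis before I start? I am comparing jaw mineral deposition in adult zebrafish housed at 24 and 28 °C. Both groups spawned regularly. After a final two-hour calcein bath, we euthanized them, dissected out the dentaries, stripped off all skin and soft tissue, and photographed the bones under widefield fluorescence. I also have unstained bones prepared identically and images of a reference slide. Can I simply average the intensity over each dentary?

Calcein fluorescence from an intact adult jaw comes from both bone and the dead caps of breeding tubercles in the epidermis. Those caps can drop off within a day, often following spawning, and need 7–14 days to become stainable again. When you image through skin, you must therefore exclude them by depth or position.

Your dissection removed the epidermis, and the tubercles went with it. Averaging over the whole dentary is fine.

Use unsaturated images taken at identical settings, with the bones in the same orientation. Trace each dentary without knowing its group, subtract the mean of an adjacent empty area, and divide by the mean of that session's reference slide. Process the unstained bones the same way and subtract their average to allow for autofluorescence. Then average the left and right sides to obtain one value per fish, and compare temperatures with tank accounted for in the model. You can interpret the resulting difference as a difference in dye uptake by bone.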